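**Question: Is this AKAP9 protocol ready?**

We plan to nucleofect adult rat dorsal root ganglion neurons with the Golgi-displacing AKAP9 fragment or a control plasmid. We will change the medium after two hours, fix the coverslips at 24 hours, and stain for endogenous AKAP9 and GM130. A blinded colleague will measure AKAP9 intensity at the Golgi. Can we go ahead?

**Best answer**

Expressing a disruptive protein always makes me ask whether damage could pose as the result. In brain tracing, for example, a vector-encoded protein that kills a pathway can seem to spread, possibly because dying terminals release the vector.

Such confusion requires enough exposure for the cells to deteriorate before they are measured. With your fragment, that happens during multi-day regrowth films, where dying neurons inflate initiation failure and marked CRISPR knockout is the better tool.

You fix at 24 hours, however, within the roughly 24–36 hours when the fragment is useful in these very neurons. Its effect on later survival cannot reach a fixed coverslip. Run the protocol as written, outline the Golgi using GM130, and compare its AKAP9 signal between fragment-expressing neurons and controls.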